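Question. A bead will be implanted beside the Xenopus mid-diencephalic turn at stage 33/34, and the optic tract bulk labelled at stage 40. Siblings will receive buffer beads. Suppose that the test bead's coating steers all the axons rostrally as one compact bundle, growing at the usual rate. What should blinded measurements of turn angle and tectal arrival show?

Model answer. Angle and arrival summarise many axons by those that advance. Scores of this kind can miss a defect when a successful fraction is enough to give a normal reading. In the optic tract, this happens when many axons stall at the turn and the others reach the tectum, a condition detected by comparing widths beyond and at the turn.

Such concealment needs some axons to follow the normal route. Here the entire bundle changes direction and keeps growing, so its angle represents all its members, and no correctly routed subset remains to mask the error.

The planned scores are therefore appropriate. Controls should turn caudally and mostly reach the tectum, whereas treated tracts should head rostrally and miss it. Measure each angle against the same anatomical axis, and compare angles and arrival frequencies with those of the siblings.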